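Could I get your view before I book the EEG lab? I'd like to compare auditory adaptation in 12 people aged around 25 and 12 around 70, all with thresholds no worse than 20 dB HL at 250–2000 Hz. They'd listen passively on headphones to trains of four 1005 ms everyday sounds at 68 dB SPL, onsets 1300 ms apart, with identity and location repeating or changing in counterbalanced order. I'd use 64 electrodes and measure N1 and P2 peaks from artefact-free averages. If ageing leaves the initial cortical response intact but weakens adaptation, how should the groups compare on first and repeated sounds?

The first sound in each train gives you the least adapted response, and the later ones show how much repetition suppresses it. My first thought is whether the older group will simply hear less, since your screen stops at 2000 Hz and many people of 70 have some loss above that. For that to drive the result, though, the sounds would need to be barely audible or mostly high-pitched. Everyday sounds generally carry plenty of energy in your screened range, where 68 dB SPL is roughly 40 dB or more above threshold, and N1 and P2 grow only gently at such levels. Any remaining loss would also affect first and repeated sounds together, and you're comparing those within each person, so I wouldn't expect it to mimic weaker adaptation.

I'd book the lab. On your hypothesis, the groups should have similar N1 and P2 amplitudes to the first sound. With repetition, amplitudes should drop more in the young, leaving the older group with larger responses to sounds two to four, giving an age-by-repetition interaction.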